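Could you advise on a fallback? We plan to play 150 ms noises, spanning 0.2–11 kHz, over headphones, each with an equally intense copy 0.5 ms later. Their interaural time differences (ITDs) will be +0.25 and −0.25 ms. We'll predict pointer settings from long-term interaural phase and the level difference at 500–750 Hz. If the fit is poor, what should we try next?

Look at what your predictor discards: it keeps one slice of the spectrum and averages over all of time. A slice misleads when the quantity changes sign elsewhere, and an average misleads when the receiver counts some moments more than others.

Your slice favors the lagging side by roughly 8 dB or more, but interference between the copies reverses that difference at other frequencies. Your average phase looks neutral, although momentary ITDs tend to point to the lead as each band's envelope rises and to the lag as it falls. You would predict the lag, and listeners would mostly choose the lead.

Level differences pull these noises toward the lag when they agree across frequency, as when the delay equals the ITD. When they alternate, the lead wins, and the overlap itself helps it, plausibly because listeners emphasize the rises.

So first plot the gains across the whole spectrum, using 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other, with frequency f, delay D and ITD magnitude T. Then pass each ear's summed signal through gammatone filters from 0.2 to 1.5 kHz. Standardize each envelope's slope over the overlap to get z, calculate 1/(1+exp(−z)), and multiply the two ears' values. Use that product to weight histograms of momentary ITD, averaged over bands and about 100 noise tokens, and look for a shift toward the lead.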